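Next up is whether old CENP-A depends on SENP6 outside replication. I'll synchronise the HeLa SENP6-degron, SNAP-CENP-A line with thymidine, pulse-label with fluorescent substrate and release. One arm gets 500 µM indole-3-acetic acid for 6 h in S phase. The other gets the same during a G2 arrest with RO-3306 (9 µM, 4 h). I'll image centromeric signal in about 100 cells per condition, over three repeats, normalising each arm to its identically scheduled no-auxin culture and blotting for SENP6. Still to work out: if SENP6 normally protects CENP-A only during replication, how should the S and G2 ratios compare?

Let's start with what each ratio measures. The pulse marks existing CENP-A, and we divide its signal with auxin by its signal without auxin on the same schedule. Ordinary turnover and sharing between sister centromeres therefore cancel, leaving the extra loss caused by removing SENP6.

Could synchronisation itself make centromeres depend on SENP6? Any direct effect of thymidine or RO-3306 also occurs in the matched control, so we would need a drug to create a substantial new requirement for SENP6. That is possible, but thymidine has been washed out and the G2 arrest lasts only hours, so it is unlikely to dominate. CDK1 inhibition can permit premature CENP-A loading, but protein made after the pulse is unlabelled.

Timing deserves a check too, because RO-3306 holds cells at the end of G2 without making them finish replication. We should add auxin once the released cells have left S phase, and keep RO-3306 present for all six hours, taking the stated four hours as the lead-in. A few late replicators would lower the G2 ratio only slightly, and a parallel EdU pulse would show how many remain.

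If SENP6 protects CENP-A only during replication, we expect an S ratio clearly below one and a G2 ratio near one, provided the blots show comparable depletion. The size of the S-phase drop depends on how quickly SENP6 disappears and CENP-A leaves. A substantial drop in both arms would instead indicate that old CENP-A also needs SENP6 outside replication.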